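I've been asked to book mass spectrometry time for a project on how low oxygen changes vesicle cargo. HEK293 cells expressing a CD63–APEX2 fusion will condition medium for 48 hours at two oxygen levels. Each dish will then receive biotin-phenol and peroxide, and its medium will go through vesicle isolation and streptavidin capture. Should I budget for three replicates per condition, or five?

Before counting replicates, I need to know that each will contain something to measure. The tagging step comes while the material is at its most dispersed, and enrichment comes later. Enrichment can only gather tags already attached, and sparse particles in culture fluid may acquire too few to detect. Dilution is the probable reason, though interference from cells or medium hasn't been excluded.

So my cells would be biotinylated while their vesicles, fusion and all, would probably look blank. Five replicates would compare bead background more precisely than three, and I might report that oxygen makes no difference.

I'll change the order so that the reaction happens on pelleted vesicles. I'll collect untreated medium, clear it, concentrate it about tenfold and precipitate with polymer. The unlysed pellet gets 500 µM biotin-phenol for 30 minutes and 1 mM H2O2 for one minute, followed by washes in 10 mM ascorbate, 5 mM Trolox and 10 mM azide. I'll choose the replicate number from a pilot done this way, and book only once its smear clearly exceeds that of a no-peroxide pellet.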